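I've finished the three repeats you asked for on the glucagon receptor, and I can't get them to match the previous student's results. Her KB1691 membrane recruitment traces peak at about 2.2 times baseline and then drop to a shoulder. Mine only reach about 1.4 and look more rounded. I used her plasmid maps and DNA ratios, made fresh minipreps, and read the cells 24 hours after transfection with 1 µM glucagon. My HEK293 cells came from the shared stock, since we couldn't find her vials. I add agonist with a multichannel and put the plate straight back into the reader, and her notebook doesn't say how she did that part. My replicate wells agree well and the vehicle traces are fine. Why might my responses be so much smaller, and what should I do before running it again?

I suspect you're missing the early peak while the plate is out of the reader. That would give a smaller, rounder trace with good replicates, and she may have used an injector. Before repeating anything, overlay your raw traces with hers. Matching shoulders would point to timing or a missing fast component, while a lower shoulder suggests cells or expression. Her instrument files may also record injection, temperature and read interval.

I'd work through these in order:

1. Speed up the measurement. Read just a few wells every 2 to 5 seconds, using an injector if available. Otherwise, add one column at a time and note the delay.
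2. Check temperature and mixing. A cool plate or slow mixing blunts the peak, so prewarm everything to her temperature, or 37 °C if unknown, and add 25 µL of 5× agonist to 100 µL.
3. Make fresh glucagon. It aggregates and sticks to plastic, so dilute a new aliquot in 0.1% BSA just before use.
4. Check expression. Higher baseline counts suggest excess sensor is compressing the fold change, so try threefold less. Verify the minipreps by sequencing, too.

Next, run one small plate comparing your current method with fast reads. Include wells with the Gq/11 inhibitor YM-254890 (1 µM, from 30 minutes before agonist through the read) and matched DMSO. KB1691 can also report a brief Gq/11 signal, and this receptor can activate Gq/11, so her peak may not have been all Gs. If the inhibitor removes a recovered peak, use what remains as your Gs response.

If the untreated peak stays low, try transfection-grade DNA and another low-passage, mycoplasma-tested HEK293 stock. A reproducible 1.4-fold response may still be usable, even if different cells never match hers.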